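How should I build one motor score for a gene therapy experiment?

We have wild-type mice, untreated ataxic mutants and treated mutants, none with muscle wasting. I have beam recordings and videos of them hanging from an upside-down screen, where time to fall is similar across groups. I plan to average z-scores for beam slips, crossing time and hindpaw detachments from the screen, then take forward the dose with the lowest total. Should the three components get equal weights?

Take the detachments out of that total before you consider weights. Among mice with enough strength to hang, letting go behind while holding on in front can reflect good coordination. Healthy animals may do it many times as often as ataxic ones, which cling and pause. Your formula could therefore penalise a dose that restores normal climbing.

Rescore blind, separating those releases from obvious missed grasps and grip loss that ends directly in a fall. Also count stationary spells and sum their duration. Start with a minimum near 1 s, settled on coded pilot footage, because a 3 s rule could miss many.

Next, calculate Spearman correlations with beam performance within each genotype and treatment group. You expect releases to accompany fewer slips, and immobility to accompany more. If that holds, an equally weighted impairment score could be:

[z(slips) + z(crossing time) + z(immobile time) − z(releases)] / 4

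Fix this before comparing doses, and show the components too. Support for the release measure is limited, and a treatment that alters fatigue or exploration could also shift both screen scores.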